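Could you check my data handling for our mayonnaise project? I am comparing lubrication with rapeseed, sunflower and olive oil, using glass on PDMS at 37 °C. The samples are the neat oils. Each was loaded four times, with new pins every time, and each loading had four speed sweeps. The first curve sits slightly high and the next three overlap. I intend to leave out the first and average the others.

Go ahead as you intend. Sweeps need separate treatment when shear and warmth progressively alter the sample, as in emulsions thickened with starch or gum. Your neat oils have no droplets or thickener network to break down, so the small initial drop is reasonably attributed to the new pins running in.

Omit sweep 1 and average sweeps 2–4 at each speed to obtain one curve per loading. Then compare the oils using the mean and standard deviation of their four loading curves, and state the exclusion in your methods.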